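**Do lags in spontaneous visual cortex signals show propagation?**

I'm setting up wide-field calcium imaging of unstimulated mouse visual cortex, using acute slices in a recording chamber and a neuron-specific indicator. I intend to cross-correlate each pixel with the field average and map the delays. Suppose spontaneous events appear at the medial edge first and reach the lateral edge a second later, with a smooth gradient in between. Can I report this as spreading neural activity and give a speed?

Go ahead and report it as spreading activity, with a speed taken from the delay gradient.

The trouble with similar maps arises in resting fMRI. There, neural activity is seen through a vascular response that takes seconds and differs from place to place. In healthy human visual cortex, those differences can produce much of the resting lag pattern, and global signal regression is no dependable cure. Results vary from lab to lab, so fMRI users should compare their lags with those from simultaneous stimulation before interpreting them.

Your tissue is a slice, with no circulation, and your signal is calcium in neurons. Neither blood transit nor a blood flow response can be setting those delays, regardless of which matters more in fMRI.

Convert each pixel to ΔF/F, cross-correlate it with the field average, and take the lag at the peak. Fit lag against distance along the direction of spread, and use the reciprocal of the slope as the speed. If the gradient is one second over 2 mm, report medial-to-lateral propagation at 2 mm/s.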